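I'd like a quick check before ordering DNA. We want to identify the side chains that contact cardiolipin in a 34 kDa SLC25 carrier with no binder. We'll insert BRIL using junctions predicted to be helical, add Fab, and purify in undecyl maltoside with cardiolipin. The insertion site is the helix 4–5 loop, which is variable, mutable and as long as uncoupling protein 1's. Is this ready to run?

I'd change the order first. You are relying on a predicted connection to keep a bulky alignment aid still. A prediction shows a favoured shape, but says little about how widely real molecules stray from it. When they stray, lining up the aid leaves its cargo out of register.

In your construct, BRIL and the Fab would line up while the carrier probably wobbled beneath them. You might get helices and lumps of lipid, with no way to name the contacting residues.

Your loop allows another approach: give it the epitope of the published nanobody against uncoupling protein 1. Grafting can reach about 3 to 3.5 Å where even an optimised fusion stays too coarse to build. That experience is limited to one carrier, so keep BRIL in reserve.

Superpose the donor complex on your model and exchange the whole segment, around 20 residues. Cross over where the backbones coincide, keep the register and add no linkers. Change neighbouring positions that support the loop or meet the nanobody. Order the nanobody with the Fab-contacting framework residues of TC-Nb4, so that the universal NabFab can enlarge it, and include the anti-Fab elbow nanobody. Check activity against wild type, freeze once all four coelute, and exclude the grafted loop from any claims about native lipid contacts.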